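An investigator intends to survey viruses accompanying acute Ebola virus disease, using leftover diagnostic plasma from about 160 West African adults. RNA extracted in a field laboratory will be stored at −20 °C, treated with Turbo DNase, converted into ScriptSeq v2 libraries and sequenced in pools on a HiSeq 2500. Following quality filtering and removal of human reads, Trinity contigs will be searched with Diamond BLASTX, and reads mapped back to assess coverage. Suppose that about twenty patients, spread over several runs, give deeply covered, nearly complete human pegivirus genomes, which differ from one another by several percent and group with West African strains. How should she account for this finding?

The first question is whether the sequences came from the patients' blood. Field extraction, reagents and pooled sequencing can all introduce foreign reads, particularly when plasma yields little RNA. However, human pegivirus is a blood-borne human virus, and is not a typical inhabitant of water, dust or extraction kits. A contaminated reagent or a single strongly positive specimen would spread essentially the same sequence among samples. Index misassignment would usually give shallow copies of a genome abundant elsewhere in the pool. To explain this result, contamination would have to supply about twenty different, regionally appropriate genomes at high depth across several runs, which is implausible. Differences of several percent also far exceed consensus error at deep coverage.

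A spurious database match is the other possibility, since translated searches can misassign short or conserved fragments. That explanation fails for nearly complete genomes of about 9 kb, supported by mapped reads and placed phylogenetically among known West African strains.

The biology readily accounts for the observation. Human pegivirus commonly causes persistent, usually symptomless infection, often with abundant RNA in plasma. Twenty of 160 is about 12.5%, a credible frequency of viraemia among West African adults. Storage at −20 °C could degrade RNA and hide some weaker infections, making this figure somewhat low, but it could not create the positives.

She should report genuine pegivirus co-infection in roughly one in eight of these patients, most likely acquired independently before their Ebola illness and reflecting strains already circulating in the region. The finding alone does not imply that pegivirus was transmitted with Ebola virus or that it altered the course of the disease.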